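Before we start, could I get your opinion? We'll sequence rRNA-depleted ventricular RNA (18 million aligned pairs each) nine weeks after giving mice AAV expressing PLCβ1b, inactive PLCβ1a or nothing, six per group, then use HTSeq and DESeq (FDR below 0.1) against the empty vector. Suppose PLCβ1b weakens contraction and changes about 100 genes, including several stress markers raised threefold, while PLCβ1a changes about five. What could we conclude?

The signal begins as RNA from a mixture of myocytes, fibroblasts, vascular cells and immune cells. A changed count can therefore reflect regulation within myocytes or a shift in that mixture, and after nine weeks it can be a response to weak contraction as well as to PLCβ1b signalling. This limits claims about direct targets, but it leaves the existence of a ventricular response intact.

After depletion and alignment, HTSeq leaves behind intronic and ambiguous reads and pools splice variants by gene. Mitochondrial transcripts also take a sizeable share in heart. Even so, the millions of remaining pairs should measure moderately and highly expressed genes well, and the losses apply to every group. The pooling matters mainly for the transgenes, since both count as Plcb1. Reads from their distinct 3′ ends, or an immunoblot, should confirm comparable expression before PLCβ1a is relied on as a control.

The counts then pass through DESeq's dispersion model. The original DESeq is fairly conservative, and another package could plausibly return half or two to three times as many genes, mostly by moving borderline cases across the threshold. To change the conclusion, it would have to erase threefold increases in well-expressed markers and a roughly twentyfold difference between lists analysed identically against the same control. With six hearts per group, that is very unlikely.

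The reasonable conclusion is that PLCβ1b-induced weakness is accompanied by a real, fairly limited transcriptional response that includes cardiac stress genes, while similarly expressed PLCβ1a has little detectable effect. This argues against vector exposure or protein overexpression alone as the cause. The figure of 100 is approximate, with up to about ten false discoveries expected, and the five PLCβ1a hits may be little more than Plcb1 itself and noise. A direct 1b versus 1a comparison would formalise the specificity, while an earlier time point would help show whether the changes precede the weakness.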